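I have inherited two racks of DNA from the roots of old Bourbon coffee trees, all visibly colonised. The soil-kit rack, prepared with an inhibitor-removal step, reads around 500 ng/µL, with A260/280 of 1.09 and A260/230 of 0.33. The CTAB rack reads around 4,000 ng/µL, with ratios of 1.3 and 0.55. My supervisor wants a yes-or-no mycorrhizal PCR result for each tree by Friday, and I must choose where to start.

On paper CTAB wins, and neither rack passes the textbook purity test. But those numbers describe what absorbs ultraviolet light, and I need to know what stops Taq. Only the kit rack went through dedicated inhibitor removal, so that is where I expect bands. The CTAB rack could fail despite its slightly better ratios.

I will dilute each tube by its reading divided by 20, which means about 25-fold for the kit rack. Phenolics probably inflate that reading, but a short target present in many copies needs very little DNA. The same rule dilutes CTAB 200-fold, which might leave too little.

Today I will test both racks with AMV4.5NF and AMDGR, using 2 µL per 25 µL reaction and 35 cycles with annealing at 58 °C. A clear product near 300 bp, beside an empty water lane, passes a tube. For failures I will try more template, less template and a spike of amplifiable DNA.

The evidence behind my expectation is thin, but this gel checks it in an afternoon. I will order no re-extractions before seeing it.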